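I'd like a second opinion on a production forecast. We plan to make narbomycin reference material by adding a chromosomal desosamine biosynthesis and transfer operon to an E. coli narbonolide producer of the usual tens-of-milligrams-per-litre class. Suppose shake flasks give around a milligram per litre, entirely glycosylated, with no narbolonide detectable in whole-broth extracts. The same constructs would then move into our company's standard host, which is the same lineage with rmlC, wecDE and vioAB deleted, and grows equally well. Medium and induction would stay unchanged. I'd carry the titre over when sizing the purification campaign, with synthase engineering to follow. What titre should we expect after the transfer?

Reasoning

Carrying the titre over assumes that the absence of narbonolide means the synthase is limiting. If every molecule made already receives desosamine, a better sugar supply should change nothing. Yet the parent makes tens of milligrams per litre, so most of the expected macrolactone is unaccounted for. Either it is no longer made, or it becomes something the assay does not count.

Retention in cells is unlikely to hide it, since whole broth was extracted. Expression burden or ribosome inhibition by narbomycin could suppress synthesis, and the deletions would cure neither. However, a chromosomal operon seems a modest burden for so large a fall. Self-inhibition remains possible, although nothing described points to it.

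The deleted genes suggest another explanation. Their pathways draw on TDP-4-keto-6-deoxyglucose, the precursor of desosamine, to make rhamnose and amino sugar donors. The usual desosaminyl transferase, DesVII, accepts a wide range of sugars. In the first host it could therefore attach native sugars to much of the narbonolide, leaving little narbomycin and no free aglycone. Those glycosides have different masses and would escape a targeted assay. Complete glycosylation would then conceal a shortage of the correct donor. The company host removes the competing donors and frees their precursor, so it should redirect that material into narbomycin without any change in growth.

The likelier outcome is thus a substantial rise, to roughly ten milligrams per litre and possibly a few tens, bounded by the parent's polyketide output. Confidence in the direction is moderate, and the figure is only an order of magnitude estimate. Run the two hosts side by side in flasks, with full-scan LC-MS to reveal other narbonolide glycosides, and use that titre before sizing the purification or committing to synthase engineering.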